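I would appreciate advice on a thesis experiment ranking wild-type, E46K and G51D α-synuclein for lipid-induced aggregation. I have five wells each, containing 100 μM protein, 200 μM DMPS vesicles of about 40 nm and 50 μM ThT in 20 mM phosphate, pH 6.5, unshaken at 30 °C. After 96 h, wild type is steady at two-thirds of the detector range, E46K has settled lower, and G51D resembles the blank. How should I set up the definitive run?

What catches my eye is that G51D has had only 96 h, when its lag under these conditions can last about 200 h. E46K is probably on the first of as many as three steps, the last arriving after 300 h. Both can end up 50 or more times brighter than wild type, so duration matters more than anything else you change.

1. Schedule 600 h with a reading every 20 minutes, and let nothing stop before 400 h. Use a nonbinding plate, a foil seal and 0.01% sodium azide.

2. Turn the gain down until the wild-type plateau is below 1% of range, then lock it. Your present setting would clip a late rise into a flat line.

3. Collect a circular dichroism spectrum on day zero. Fill extra wells for spectra and electron microscopy at 200, 400 and 600 h. Even wild-type fibrils can thicken and gain β-sheet at constant fluorescence.

4. From 400 h onward, consider stopping only once all three proteins have risen and leveled. A sensible, though unvalidated, test is that each well's 12 h medians over the latest 100 h span less than 5% of its total rise. Any new rise resets the clock. At 600 h, either continue or label unfinished wells as still rising or not detected.

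5. Give the midpoint and height of every transition, and rank the proteins at several common times. View each well on a log axis so that early steps stay visible.

6. Verify late rises with independently purified protein, a stronger β-sheet band near 218 nm and fibrils on the grids.

In the thesis, keep brightness separate from yield, which requires measuring the protein left in solution. The two mutants may finish too close to order without repeats. These timings come from a single laboratory, so let your own traces decide whether you need longer.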